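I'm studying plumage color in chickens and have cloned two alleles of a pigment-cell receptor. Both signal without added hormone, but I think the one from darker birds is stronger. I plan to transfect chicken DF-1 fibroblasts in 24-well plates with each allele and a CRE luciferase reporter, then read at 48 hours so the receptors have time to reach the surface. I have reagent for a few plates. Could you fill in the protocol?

The main change I would make is to harvest much sooner. When two active receptors are overexpressed, the response can saturate within a day. The weaker allele then catches up, and even a threefold difference can vanish. The need for trafficking and second messengers is not enough reason to wait two days.

1. Transfect replicate wells with 100 ng of reporter plus 100 ng of either allele or a neutral plasmid. Include extra wells for immunoblots.
2. Lyse about 9 hours after adding the mix. Give this plate priority, and harvest a second set a few hours later to see whether the signals are still increasing.
3. Use the remaining reagent for a 24-hour dose series. Begin at about 6 ng of receptor plasmid and double it until the response plateaus. Keep reporter constant and equalize total DNA with neutral plasmid. One modest reduction may not get you below saturation.
4. At every time and dose, calculate induction as allele signal divided by the matching neutral signal. Then divide dark-allele induction by light-allele induction. Do not pool the conditions.
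5. Base your answer on conditions where both alleles clearly beat the control and still respond to more time or DNA. Go somewhat later if they barely register. Go earlier or use less DNA if the curves flatten together.
6. Blot lysates from that same time and dose to confirm that the receptors are equally abundant.
7. Give the time and dose with every ratio. A gap that appears early and at low doses, then closes at high doses, supports greater potency. A tie on the plateau leaves the question open.

The evidence for 9 hours is thin and comes from a different cell system, so let steps 2 and 5 establish your timing. Check it again if you switch reporters or move into melanocytes.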